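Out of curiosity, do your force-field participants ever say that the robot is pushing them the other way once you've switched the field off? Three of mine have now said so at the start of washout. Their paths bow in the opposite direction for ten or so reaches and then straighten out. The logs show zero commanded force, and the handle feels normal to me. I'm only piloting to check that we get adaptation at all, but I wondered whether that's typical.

Yes, that's typical, and it's the aftereffect you were hoping for. Your participants have learned to push against the field and keep doing so after it's switched off, so their paths bow the other way. Because they aren't fully aware of their own compensation, it feels as though the robot is pushing them. The handle feels normal to you because you haven't adapted, and straightening out over ten or so reaches is an ordinary washout.

To put a number on it, compare signed perpendicular deviation at peak speed in the first two or three washout reaches with late baseline. In the main study, go into washout without a break or an announcement, since either can shrink the aftereffect.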